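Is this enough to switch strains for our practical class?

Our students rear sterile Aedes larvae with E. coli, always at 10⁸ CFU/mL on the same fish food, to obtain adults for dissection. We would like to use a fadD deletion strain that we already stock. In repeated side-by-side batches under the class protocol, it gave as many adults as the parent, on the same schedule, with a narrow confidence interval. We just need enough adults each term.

Yes, go ahead and switch. A heavy inoculum becomes a problem when you want to know whether a pathway contributes to development, because the added cells probably supply nutrients that hide its loss. That question calls for retesting near 10³ CFU/mL and checking bacterial growth and colonisation. You only need the strain to work at 10⁸ CFU/mL, which is the dose your class always uses and exactly what you tested. Your comparison therefore answers your question. Record the dose and diet with the result, and use the strain as planned.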